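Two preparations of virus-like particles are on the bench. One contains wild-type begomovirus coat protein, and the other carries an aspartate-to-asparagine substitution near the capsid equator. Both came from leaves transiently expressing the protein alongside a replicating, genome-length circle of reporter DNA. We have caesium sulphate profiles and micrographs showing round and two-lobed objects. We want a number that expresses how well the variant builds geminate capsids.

Start from the ways a particle can arise. Protein can close into one isometric shell, giving a count I. Two shells, each missing a pentamer, can fuse into a 110-subunit geminate, giving G. With full-length DNA, two distinct shells can also remain adjacent, probably tethered by that DNA, giving a count of doubles, D.

A tally of pairs therefore measures G + D. Only G requires the geminate interface, so the tally can remain high when G is zero. Density cannot separate the terms either, since it depends mainly on the protein-to-DNA ratio, which is similar for both.

The information must come from the junction. Fused halves meet along a straight line spanning the particle's full width, whereas distinct shells keep their rounded outlines. Assign a pair to G only when that line is present. Establish this criterion on wild-type images, apply it blind, and record ambiguous objects separately. Where it is hard to apply, compare two-dimensional class averages with a known geminate structure. Cryo-EM may be needed for three-dimensional confirmation, because elongated particles usually lie flat in stain.

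The desired fraction is then G/(G + D + I), and the share of pairs that are fused is G/(G + D). If the true fraction is p, the chance of seeing no geminates among n particles is about exp(−np). Setting this to 0.05 gives an upper limit near 3/n for a zero count.

The controls follow from these terms. A broken double lowers D by one and raises I by two, so handling must match. Expressed wild type also contributes to D and I, so it must be measured in the same system, with replicons expressing no coat protein. Repeating both samples with half-length DNA provides a cross-check, in which singles alone suggest a defect provided wild type makes geminates.

A wild-type geminate fraction thus indicates tolerance, while only doubles and singles indicate a failed interface. These ratios have not been formally validated, so check that independent scorers and preparations agree.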